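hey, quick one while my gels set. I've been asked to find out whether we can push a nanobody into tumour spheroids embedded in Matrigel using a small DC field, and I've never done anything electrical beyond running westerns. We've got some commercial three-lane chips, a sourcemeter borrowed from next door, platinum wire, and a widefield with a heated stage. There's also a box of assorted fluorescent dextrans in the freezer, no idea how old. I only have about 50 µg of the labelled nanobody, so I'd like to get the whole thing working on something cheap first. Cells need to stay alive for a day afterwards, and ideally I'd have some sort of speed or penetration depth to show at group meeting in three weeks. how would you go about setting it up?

I'd start with cell-free Matrigel in the middle lane and neutral 10 kDa dextran, roughly nanobody-sized, cleared of free dye on a 3 kDa spin filter. In some gels, field-driven speed rises or falls with dextran size, so compare sizes in your Matrigel before substituting another. Put the platinum in separate PBS reservoirs, connected through 2% agarose bridges to keep electrolysis products away. Use HEPES-buffered medium at 37 °C and level the reservoirs.

Run constant current, aiming for 1 to 5 V/cm (about 30 to 150 µA per 0.2 mm² of cross-section for medium at 1.5 S/m, so scale that to your chip). Image every minute for 30 minutes each with the field off, on and reversed.

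In week two, add spheroids and check live/dead staining at 24 hours. In week three, compare nanobody penetration with and without field, using about 0.5 µg per chip. Check its direction in one cell-free chip first, since its charge may send it opposite to dextran.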